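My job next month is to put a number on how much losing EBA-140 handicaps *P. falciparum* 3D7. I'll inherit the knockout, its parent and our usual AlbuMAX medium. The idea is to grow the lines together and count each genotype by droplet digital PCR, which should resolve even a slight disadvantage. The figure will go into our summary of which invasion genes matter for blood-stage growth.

Precise counting will only tell me what happens in the medium I choose. This knockout hardly falls behind in AlbuMAX, whereas in human serum its ratio to the parent drops by almost half per cycle. I could measure beautifully and still call the gene unimportant.

So I'll adapt both lines separately to 0.5% AlbuMAX II and to 10% serum, then start duplicate 1:1 mixtures side by side. I'll sample at mixing and every cycle for six cycles, and fit ln(knockout copies/parent copies) against cycle number. The summary gets two costs, each the negative of its medium's slope.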